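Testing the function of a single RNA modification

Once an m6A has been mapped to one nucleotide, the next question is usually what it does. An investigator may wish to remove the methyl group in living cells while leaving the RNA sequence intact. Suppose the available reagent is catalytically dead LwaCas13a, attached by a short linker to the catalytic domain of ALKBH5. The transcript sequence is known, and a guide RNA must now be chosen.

Choose a unique 28-nt window that contains the methylated adenosine, and use its reverse complement as the spacer. A reasonable default runs from 14 nt upstream to 13 nt downstream. Binding beside the site seems sensible because ALKBH5 favours single-stranded RNA, yet with this construct a gap of only 3 nt can prevent demethylation. Offsets that suit other Cas13 editors therefore do not transfer. How the enzyme reaches a covered base is unknown, and the boundary has been little tested, so compare two or three overlapping guides with a flanking control.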